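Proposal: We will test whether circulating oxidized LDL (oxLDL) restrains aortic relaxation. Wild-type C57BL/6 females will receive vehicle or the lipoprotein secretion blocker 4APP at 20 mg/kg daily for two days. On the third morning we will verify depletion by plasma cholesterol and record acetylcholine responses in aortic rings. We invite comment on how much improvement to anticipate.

Review: Depletion is verified here through just one factor of a product. Exposure to an altered molecule equals its carrier's abundance times the alteration per carrier, so a rise in the second can erase a fall in the first.

Limited evidence indicates that this happens with short 4APP treatment in wild types. LDL halves while the remainder becomes almost twice as oxidized, and nobody has established why. Vascular effects are untested, but I anticipate roughly unchanged oxLDL, and hence no improvement attributable to its removal. Overlapping relaxation curves could then wrongly exonerate it.

Please replace the cholesterol criterion with a fall in oxLDL per mL. Protect plasma immediately with EDTA and antioxidants, and assay equal volumes with the oxidized-phospholipid antibody E06, setting the cutoff from assay precision and vehicle variation. Budget for lowering oxidation itself with Nox2-deficient mice, giving each genotype its own vehicle group because losing this oxidase has independent effects.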